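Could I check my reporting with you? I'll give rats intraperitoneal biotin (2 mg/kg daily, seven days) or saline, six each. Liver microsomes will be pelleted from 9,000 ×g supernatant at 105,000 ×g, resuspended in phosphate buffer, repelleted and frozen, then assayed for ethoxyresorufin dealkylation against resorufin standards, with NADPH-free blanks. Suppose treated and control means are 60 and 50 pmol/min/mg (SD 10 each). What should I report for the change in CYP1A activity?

The obvious reading is a rise of 10 pmol/min/mg, or 20%. With an SD of 10 and six rats per group, the standard error of that difference is about 5.8, giving t = 1.73 on 10 degrees of freedom and a two-sided p of about 0.11. So the treated mean is higher, but chance could readily produce that gap.

Could leftover biotin be distorting the assay, perhaps masking a larger rise? Only the treated rats received it, so the effect wouldn't cancel between groups, and NADPH-free blanks wouldn't reveal inhibition. But enough would have to survive the preparation. One dose is about 8 μmol/kg, and excess biotin is largely cleared in urine within hours. Free biotin in the liver is diluted by homogenisation and discarded with the supernatant at both high-speed spins, while the protein-bound form is mostly attached to mitochondrial and cytosolic carboxylases. After further dilution into the assay, I'd roughly expect nanomolar levels at most. It would have to be a very potent CYP1A inhibitor, which there's no reason to expect, and it neither absorbs nor fluoresces at resorufin's wavelengths.

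The straightforward reading holds. Report CYP1A activity, measured as ethoxyresorufin O-deethylation, as 60 ± 10 versus 50 ± 10 pmol/min/mg (mean ± SD, n = 6), a difference of 10 (95% CI −3 to 23, p = 0.11). The 20% increase is not statistically significant, and the data are compatible with either no change or a moderate rise.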